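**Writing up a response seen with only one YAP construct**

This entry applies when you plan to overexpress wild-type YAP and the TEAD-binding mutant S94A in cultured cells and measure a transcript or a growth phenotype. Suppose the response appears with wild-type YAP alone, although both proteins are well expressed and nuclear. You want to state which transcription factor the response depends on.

**Diagnosis:** So far you know that the response needs the region you mutated. Good expression and nuclear localisation do not show that the mutant's other interactions survive.

**Background:** In MCF-10A mammary epithelial cells, S94A loses TEAD binding and also some of its association with serum response factor. It induces no IL6 or mammospheres, but lowering TEAD under wild-type YAP enhances both. How far this carries to other tissues or endogenous YAP levels is not established, so check each new response directly.

**Action:** Express wild-type YAP alongside either TEAD shRNA or control shRNA. For MCF-10A, target TEAD1, TEAD3 and TEAD4 together. Set up both shRNAs without added YAP as well, and use falling CYR61 and ANKRD1 to verify the knockdown. Then measure your response in all four groups.

**Interpretation:** A rise after knockdown need not involve the YAP–TEAD complex, because TEAD that cannot bind YAP still suppresses IL6. Judge YAP's effect against the matching baseline. Report a TEAD requirement when depletion removes that effect, and otherwise report just the requirement for the mutated region.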